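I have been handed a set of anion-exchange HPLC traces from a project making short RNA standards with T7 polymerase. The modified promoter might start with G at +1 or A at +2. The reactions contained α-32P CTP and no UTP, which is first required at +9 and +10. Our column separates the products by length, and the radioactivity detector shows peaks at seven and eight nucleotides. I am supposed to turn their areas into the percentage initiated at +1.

The two stops are one base apart, and so are the starts. An RNA beginning at +2 that gets past +9, through stray UTP or misincorporation, will be eight nucleotides long, just like the +1 product. Sorting by length on a column leaves that ambiguity intact. Today I can only report a range from zero to the apparent percentage.

What I need most is a matched reaction labeled with γ-32P ATP, which tags the 5′ ends made at +2. I will use no phosphatase and inject an inactive-enzyme control to check for kinase labeling. Radioactivity in the eight-nucleotide peak will then indicate read-through, and its area divided by the seven-nucleotide area gives r.

Returning to the CTP traces, I will divide the shorter peak's area by its labeled phosphate count to get S. Then D = S(1 + r) and U = (longer area − rSn)/m, with n and m the labeled phosphate counts of the read-through and +1 products. My answer is 100U/(U + D), provided turnover is similar and little RNA passes +10. I will inspect the later peaks for that.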